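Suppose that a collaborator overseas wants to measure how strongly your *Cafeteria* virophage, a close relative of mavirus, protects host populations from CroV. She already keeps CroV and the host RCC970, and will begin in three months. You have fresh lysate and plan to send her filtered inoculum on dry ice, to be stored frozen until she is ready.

**What would she find?**
She would see no protection. Freezing, which presumably damages the particles, eliminates their infectivity.

**What should you prepare?**
Let fresh, CroV-free virophage integrate for a week into RCC970, which lacks CroV-inducible virophages. Clone the cells and cryopreserve qPCR-positive carriers.

**How does she obtain inoculum?**
She infects revived carriers with CroV, filters the lysate, and usually amplifies it once in unmodified RCC970 with CroV. Confirm that a thawed vial gives infectious virophage this way, then ship the frozen cells.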